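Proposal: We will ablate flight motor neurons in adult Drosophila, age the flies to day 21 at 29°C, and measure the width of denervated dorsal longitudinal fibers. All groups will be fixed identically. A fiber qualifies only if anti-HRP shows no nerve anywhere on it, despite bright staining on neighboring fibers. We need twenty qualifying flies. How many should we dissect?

Review: Fixation shrinkage is the obvious concern, but identical processing keeps the groups comparable.

You are inferring the state of synapses from a membrane stain. That misleads when a surviving structure is credited with a function that needs more than survival. In aging mutants that fly poorly, for example, HRP-labeled arbors often persist or lengthen while their boutons lose Synapsin and dPak.

Your criterion, however, accepts only fibers with no nerve at all. These cannot have neuromuscular synapses, and any lingering arbor is excluded whatever its condition. HRP alone is therefore sufficient. Estimate the qualifying fraction from a first batch, divide twenty by it, and add a margin for chance. If about half qualify, dissect around fifty flies.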